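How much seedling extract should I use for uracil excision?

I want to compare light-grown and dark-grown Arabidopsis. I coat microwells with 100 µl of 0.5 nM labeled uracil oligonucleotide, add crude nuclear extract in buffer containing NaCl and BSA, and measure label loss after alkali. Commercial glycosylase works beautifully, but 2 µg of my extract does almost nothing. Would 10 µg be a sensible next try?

Add 1 µg/ml herring sperm DNA to all samples and standards before raising the load. Your extract's DNA-binding proteins are probably burying the tiny amount of substrate, and competitor gives them somewhere else to bind. Without it, expect weak activity that declines beyond roughly 0.5 µg per well, even with salt and BSA. Commercial enzyme lacks those proteins.

These amounts may differ for plants, so titrate competitor at your top load and keep the lowest dose giving maximal cleavage with unchanged standards. Then compare seedlings where activity is proportional to extract.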